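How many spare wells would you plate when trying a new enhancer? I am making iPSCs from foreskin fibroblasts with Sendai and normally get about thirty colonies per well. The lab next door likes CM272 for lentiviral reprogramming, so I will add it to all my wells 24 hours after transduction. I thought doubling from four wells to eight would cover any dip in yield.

Keep your four wells and skip the CM272. After Sendai transduction it can leave you with no colonies at all, which doubling cannot cover. The drug activates interferon response genes, probably shutting down the RNA replication that supplies your factors. Your neighbours' integrated lentivirus needs no such replication.

If you want the boost without integration, use episomal plasmids and treat after transfection. The evidence is sparse and the mechanism unconfirmed, so you could test three treated Sendai wells against three vehicle wells, but count on colonies only from untreated ones.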